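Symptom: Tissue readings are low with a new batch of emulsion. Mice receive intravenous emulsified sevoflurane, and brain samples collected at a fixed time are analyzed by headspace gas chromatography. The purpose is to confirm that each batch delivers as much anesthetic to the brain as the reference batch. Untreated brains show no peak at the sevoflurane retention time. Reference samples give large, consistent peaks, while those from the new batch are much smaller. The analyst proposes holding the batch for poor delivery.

Interpretation: The analyst's reading is appropriate. A weak tissue result can mislead when the organ already contains a large, variable amount of the analyte. That happens with carbon monoxide, where the body's own pool can mask an effective dose. Here untreated brain gives no peak, because animals do not produce sevoflurane. The signal measures delivered compound directly, and delivery is the question being asked. Hold the batch and follow the routine checks.

1. Verify the run. Confirm that calibrators, internal standard responses and spiked brain controls meet their limits, and that the samples fall within the quantifiable range.

2. Review sample handling. Sevoflurane evaporates readily, so both groups need equally prompt transfer into sealed vials. Inspect the crimps and septa, and confirm matching equilibration times and temperatures.

3. Review the dosing records. Check injection volumes, evidence of missed veins and the interval before collection. Brain levels fall quickly, so even modest timing differences matter.

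4. Convert the peak responses to amount per gram of tissue. Calculate the ratio of new batch to reference with its confidence interval, and compare it with the laboratory's preset acceptance range.

5. Assay the emulsion itself for sevoflurane content. Examine the container closure, droplet size and any phase separation to locate a loss during preparation or storage.

6. If analysis, handling and dosing were sound and the ratio is below the acceptance range, reject the batch. Correct the preparation fault and test the replacement alongside the reference. If a procedural fault turned up, fix it and repeat the comparison before deciding.

The tissue measurement is sufficient for this decision. A separate biological response experiment would use more animals to answer a question that the chromatography already settles.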